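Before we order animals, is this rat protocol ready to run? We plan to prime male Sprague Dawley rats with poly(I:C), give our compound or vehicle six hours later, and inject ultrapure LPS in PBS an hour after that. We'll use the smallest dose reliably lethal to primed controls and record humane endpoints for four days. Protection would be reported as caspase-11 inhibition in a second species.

The step to examine is the pairing of a barely sufficient challenge with a claim about one target. Near its threshold, a response often needs every contributing pathway, so removing any one is enough to stop it. Rescue then says little about which was removed.

LPS is sensed by TLR4 at the cell surface and by caspase-11 in the cytosol. If your rats need both to succumb, a compound acting solely on TLR4 would give a convincing survival curve, and you would report the wrong mechanism.

In mice, poly(I:C) priming leaves this dependence in place at moderate doses. Primed *Tlr4*−/− mice succumb from about 25 mg/kg in PBS, where only around a quarter of *Casp11*−/− mice survive. Those numbers rest on one colony. For rats the problem is a suspicion, and the mouse dose shouldn't be copied.

Add a calibration before you proceed. Titrate your LPS lot in primed wild-type and TLR4-deficient rats, keeping the four-day follow-up, and find the lowest dose that reliably brings both to endpoint. Check that caspase-11-deficient rats retain an advantage there, then see whether the compound protects without TLR4. If you can't obtain those animals, or no dose qualifies, claim only protection from endotoxin and test the target with binding or enzyme assays.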